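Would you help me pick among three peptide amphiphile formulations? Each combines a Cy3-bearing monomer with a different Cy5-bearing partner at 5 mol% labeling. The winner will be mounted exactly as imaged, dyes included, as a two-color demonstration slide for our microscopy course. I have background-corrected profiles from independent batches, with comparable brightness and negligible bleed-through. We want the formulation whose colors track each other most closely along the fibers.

Go ahead and rank your existing images. Reversed dye assignments and label-free measurements are needed when fluorescence stands in for the mixing of unlabeled monomers, because the dyes can change the outcome. Your slide will contain the very material you measured, so any influence of the dyes is part of the product.

Check channel registration, calculate zero-shift normalized cross-correlation for each fiber, and average within batches. Select the formulation with the highest mean, using variation between batches to judge whether its lead is real. Keep its dye assignment and loading when making the slides.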